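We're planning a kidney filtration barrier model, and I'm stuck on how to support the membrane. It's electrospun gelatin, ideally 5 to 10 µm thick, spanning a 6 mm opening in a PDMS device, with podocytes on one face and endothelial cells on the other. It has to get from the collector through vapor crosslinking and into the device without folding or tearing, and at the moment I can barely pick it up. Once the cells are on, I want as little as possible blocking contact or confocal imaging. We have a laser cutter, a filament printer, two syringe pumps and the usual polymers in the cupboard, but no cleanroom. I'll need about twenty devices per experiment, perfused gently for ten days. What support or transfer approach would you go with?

I'd spin onto a thick, dissolvable backing of polyvinylpyrrolidone (PVP) fibers and mount it in laser-cut frames, so you never handle the bare membrane and the window ends up clear. Humid crosslinking vapor can fuse gelatin even in a frame. The PVP collapses into a film, apparently taking up moisture, while the gelatin stays fibrous.

1. Cut rings from 50 to 125 µm PET, with a 6 mm hole, 10 to 12 mm outer diameter and a tweezer tab. Make thirty pairs to allow for losses.
2. Spin about 175 µm of PVP (1.3 MDa, 10% w/v in ethanol, 5 mL/h, 10 kV, near 20% RH and 30 °C), then gelatin on top. Store desiccated.
3. Cut out discs and clamp between rings.
4. Crosslink over 25% glutaraldehyde in the hood. Start at 90 minutes, and use the shortest exposure that survives ten days in medium.
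5. Clamp between PDMS layers without bending the brittle backing, before any water or ethanol, since both dissolve it.
6. Soak away the PVP, quench in 2 M glycine for four hours, wash well, and equilibrate in medium, keeping it wet thereafter.
7. Seed one face, allow 2 to 4 hours for attachment, then invert and seed the other.

Trial a few without cells first, checking wet thickness, leaks and objective working distance. How much the backing protects the pores is uncertain, so compare by SEM with gelatin spun directly across rings on grounded foil, or raised, grounded stainless washers. Glutaraldehyde autofluoresces, so favor far-red dyes. Match the outlet heights and trap bubbles, since pressure differences can burst the membrane.

If it sags or tears, spin a very sparse PCL layer just before the gelatin as reinforcement. Failing that, use frames with several 1 to 2 mm windows, sacrificing some open area.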